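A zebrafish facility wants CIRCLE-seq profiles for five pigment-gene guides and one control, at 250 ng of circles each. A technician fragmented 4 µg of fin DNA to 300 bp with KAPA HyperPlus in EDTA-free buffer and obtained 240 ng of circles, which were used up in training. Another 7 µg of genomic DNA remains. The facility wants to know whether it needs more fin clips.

Circles come from fragments that acquire two adapters, close and survive cleanup. If a fraction r of input mass M does so, the yield is rM. Supplying n reactions therefore requires M = 250n/r nanograms.

When sonicated DNA gives a very small r, enzymatic fragmentation is worth trying before collecting tissue. Here HyperPlus already fragments enzymatically, and r = 240/4,000 = 0.06 is a good recovery, so ordinary scaling applies. Six reactions require 1,500/0.06 ng, or 25 µg. The facility should collect enough fin clips for another 18 µg, plus a margin.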